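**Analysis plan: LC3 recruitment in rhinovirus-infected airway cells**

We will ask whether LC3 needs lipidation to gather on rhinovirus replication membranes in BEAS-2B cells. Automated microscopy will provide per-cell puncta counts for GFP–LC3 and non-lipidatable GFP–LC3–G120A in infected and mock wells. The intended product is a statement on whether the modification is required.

Rhinovirus is related to poliovirus, which produces G120A puncta in ATG5 knockout HeLa cells but scarcely any in wild-type ones. Our system is untested, so we will first blot saponin-extracted cells, distrusting diffuse G120A if infection increases retained LC3-I.

Because we are testing necessity, the primary analysis will compare both reporters, mock-subtracted, in ATG5 knockout and parental cells. Recruitment of both to marked replication membranes in knockouts will mean lipidation is dispensable there. We will report a requirement if only parental GFP–LC3 responds and knockouts still build those membranes.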